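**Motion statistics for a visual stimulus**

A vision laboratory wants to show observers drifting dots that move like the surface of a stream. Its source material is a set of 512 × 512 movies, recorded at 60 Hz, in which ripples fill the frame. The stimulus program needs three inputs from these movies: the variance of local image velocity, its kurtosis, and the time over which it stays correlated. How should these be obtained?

All three depend on tracking without false jumps. Ripples resemble one another, so a default Kanade-Lucas-Tomasi tracker (31 × 31 window, three pyramid levels) can leap between them, inflating variance and kurtosis and weakening correlations. Resist shrinking the window for locality. **Enlarge it to about 129 × 129 and use one level**, which pools many ripples and keeps the search nearby. Relax the forward-backward threshold to about 8 pixels, since a strict limit can reject most trajectories. These values are qualitative starting points, so inspect tracks over the movie before building the stimulus.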